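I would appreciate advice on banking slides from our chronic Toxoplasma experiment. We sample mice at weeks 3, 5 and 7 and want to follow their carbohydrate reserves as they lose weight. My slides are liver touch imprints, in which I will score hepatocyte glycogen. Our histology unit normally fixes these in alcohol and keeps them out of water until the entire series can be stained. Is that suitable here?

Yes, follow the unit's routine. Alcohol becomes a concern when the target is amylopectin inside Toxoplasma cysts. Those granules are insoluble in water, and they give weaker periodic acid–Schiff (PAS) fluorescence after methanol fixation and storage than after paraformaldehyde and refrigerated buffer. You are scoring the host's liver glycogen, which can leach into water. Weeks in buffer could remove the very material you want to see.

Fix the imprints promptly in alcohol, and use the same fixation time and storage conditions at every harvest. Collect at a consistent hour with consistent access to food, since liver glycogen changes considerably with feeding. Then run the unit's standard PAS stain on the whole series, including a known positive slide, without prolonging the aqueous rinses.

Digest a matched imprint with diastase and incubate another in buffer alone. Staining that disappears specifically with the enzyme can be attributed to glycogen. Code the slides before scoring, apply one scale throughout, and compare each week with uninfected mice of the same age.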